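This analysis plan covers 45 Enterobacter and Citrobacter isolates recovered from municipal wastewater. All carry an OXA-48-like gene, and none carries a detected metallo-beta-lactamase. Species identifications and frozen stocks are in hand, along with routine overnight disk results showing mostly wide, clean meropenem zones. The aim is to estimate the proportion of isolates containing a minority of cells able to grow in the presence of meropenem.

Existing clear zones will be classed as undetermined and retested, because survivors in OXA-48-like producers may need a second day to form visible colonies. Treating them as negative could bias the proportion downward.

Each isolate and a susceptible control will be incubated at 37 °C on Mueller–Hinton agar with two disks: 10 µg meropenem, and 10 µg meropenem plus 5 µg avibactam. At 18–20 hours we will measure zones for susceptibility categories, count inner colonies and take photographs. **The same plates will be reincubated and compared with their photographs at 40 hours in total.**

Discrete same-species colonies at either reading define a positive, while a screen-negative requires a clear zone at 40 hours. Isolates without zones will be listed separately as resistant. Growth within the control zone invalidates the run, since drug decay becomes plausible. Colonies absent around the combination will suggest enzyme dependence.

We will report positives divided by positives plus screen-negatives, stating the incubation time. Evidence for this duration is limited and very rare subpopulations may escape detection, so confirmation will use prompt colony-versus-parent minimum inhibitory concentrations and population analysis profiling.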